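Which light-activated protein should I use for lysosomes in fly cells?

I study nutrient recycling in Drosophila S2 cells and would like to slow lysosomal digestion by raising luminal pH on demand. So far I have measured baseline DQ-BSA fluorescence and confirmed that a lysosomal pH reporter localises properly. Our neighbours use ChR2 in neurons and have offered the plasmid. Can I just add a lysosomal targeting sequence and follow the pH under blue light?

You could get the opposite of what you want. ChR2 passes protons, but in lysosomes with a functioning V-ATPase its net effect is acidification, and DQ-BSA digestion goes up. It only alkalinises when the pump is inhibited. The tool to try for a drug-free rise is the chloride pump NpHR3.0. All of this comes from HEK293T cells, so treat it as a prediction for S2 cells and test it as follows.

1. Express lysosome-targeted, mCherry-tagged NpHR3.0 alongside lysosomal pHluorin, and check that both reach the right compartment.
2. Take baseline frames with weak 488 nm excitation, then turn on 594 nm stimulation. A pH rise appears as brightening that builds for one to three minutes.
3. Calculate F/F0 = (signal − background)/(prestimulation signal − background). You need a calibration to convert this to pH.
4. Reduce the power to the minimum that gives a convincing response. Cells with just the tag and reporter must show no change under that light.
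5. Should the trace go the wrong way, repeat it in bafilomycin A1. A flipped response implicates V-ATPase.
6. Then run DQ-BSA, which should show less degradation. A single cathepsin assay can mislead, because B and L respond oppositely. For long exposures, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm². HEK293T cells tolerate six hours of this, but check your own cells' health and whether the shift persists.
7. Include plasma-membrane and nonconducting opsins to test the need for lysosomal location and ion flow. Neither rules out effects of voltage or chloride.

The borrowed ChR2 could still be useful as an acidifying comparison. Stimulate it at 488 nm and read pHrodo Red dextran, loaded at 10 µg/ml for six hours with a one-hour chase, since exciting pHluorin would trigger the channel. With that dye, brighter means more acidic.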